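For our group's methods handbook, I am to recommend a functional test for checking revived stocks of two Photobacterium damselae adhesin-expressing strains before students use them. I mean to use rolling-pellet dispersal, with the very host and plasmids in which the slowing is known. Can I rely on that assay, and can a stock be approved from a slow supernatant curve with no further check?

Yes, I can rely on the assay for these strains. Each adhesin makes this host's pellets disperse more slowly than empty-vector pellets. Settling and biofilm staining would fail as acceptance tests, since a perfectly good stock looks like the control in both.

The curve does need one quick check, though. A tube with poorer growth or some lysis could also give low readings, and I might approve a bad stock because of it. Comparing the totals at the end belongs in the procedure.

Here is what I will put in the handbook.

1. Grow the revived stocks and the empty-vector strain to late exponential phase, then use growth medium to set each to OD600 0.5.
2. Transfer 5 mL to 15 mL tubes and centrifuge at 4 °C and 3,220 g for 5 minutes.
3. Keep each pellet unbroken beneath its liquid and set the tubes rolling at 33 rpm at room temperature.
4. Record supernatant OD600 three times at each of 0, 30, 45, 60, 90 and 120 minutes. The control should rise gradually. If it jumps or stays flat, altering the spin and sampling schedule is the first thing to try.
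5. Resuspend everything and read total OD600. Where totals disagree, resolve growth differences, lysis or surviving clumps before judging the stock.
6. Obtain the area under each curve in three or more independent experiments. One-way ANOVA followed by Tukey's test is a suitable comparison.

I'll label the acceptance box "resists dispersal". Nobody needs to settle whether the cells actually adhere more strongly to each other for this test to do its job. The entry will cover these strains, and anyone bringing another host will have to establish its behaviour first.

I will recommend approving stocks whose curves rise consistently more slowly than the control's and whose final totals match it.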